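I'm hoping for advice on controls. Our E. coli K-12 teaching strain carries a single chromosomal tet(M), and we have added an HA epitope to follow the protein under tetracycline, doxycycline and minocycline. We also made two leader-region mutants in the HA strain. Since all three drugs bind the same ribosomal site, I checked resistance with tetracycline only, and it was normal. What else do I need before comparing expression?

You need the other two drugs tested, because sharing a site does not mean sharing a response to the epitope. Resistance to either could have dropped severalfold.

1. Determine MICs of all three drugs for the untagged, HA and tet(M)-free strains on the same day. If plates are scarce, trim concentration ranges and keep every drug.
2. Accept partial loss provided the HA strain always sits well above the tet(M)-free one. Otherwise, retag.
3. Scale exposures to the HA strain's MICs.
4. Compare both leader mutants against the HA strain, so they are not blamed for the epitope's cost.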